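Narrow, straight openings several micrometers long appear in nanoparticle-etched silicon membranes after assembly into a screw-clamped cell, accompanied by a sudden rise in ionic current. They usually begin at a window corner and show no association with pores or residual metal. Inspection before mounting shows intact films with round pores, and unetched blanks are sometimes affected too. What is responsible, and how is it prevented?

These are almost certainly cracks caused by mounting. Stress concentrates at window corners, silicon cleaves along straight crystal planes, and the new opening carries the extra current. Failures in unetched blanks show that the pore etch is not needed to cause them.

The likely sources, in order, are these:

- Excessive or uneven clamping bends the chip. Add a hard stop that limits gasket compression to about 15 to 20%, and tighten crosswise in small steps with a torque driver, only enough to seal.
- Poor seating creates point loads. Remove grit, check the recess depth, and use matching soft silicone gaskets, aligned with each other and well clear of the window.
- Pressure pulses load the film. Keep both reservoirs vented while tightening, filling and inserting electrodes, and pipette slowly.

To separate them, inspect a few blanks under a microscope after seating, dry tightening and filling. Cracks after tightening implicate the clamp or seat, while cracks only after filling implicate pressure. Find the lowest sealing torque with a windowless chip, then confirm that blanks survive it with negligible leakage at 100 mV.

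If cracking persists, use smaller windows or a thicker frame, or bond the chip to a carrier with silicone so that the carrier takes the load. Discard cracked chips and any data recorded after the current jump.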